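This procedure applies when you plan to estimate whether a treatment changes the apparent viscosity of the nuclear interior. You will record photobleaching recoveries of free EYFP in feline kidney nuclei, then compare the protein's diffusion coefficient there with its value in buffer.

A few percent of slow molecules, if present, can lower a one-component D without any viscosity change.

1. Simulate actual bleach timing and nuclear outlines, because the simple formula underestimates D.
2. Check every condition with one component first, because slow-pool findings vary between labs.
3. Confirm that purified EYFP in viscous solution fits, to expose technical faults.
4. Accept a second component only if it abolishes a recurring mismatch, to avoid overfitting.
5. Call viscosity apparent, since hindered diffusion can resemble two pools. Calculate it from the single or fast D, and list any slow fraction separately.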